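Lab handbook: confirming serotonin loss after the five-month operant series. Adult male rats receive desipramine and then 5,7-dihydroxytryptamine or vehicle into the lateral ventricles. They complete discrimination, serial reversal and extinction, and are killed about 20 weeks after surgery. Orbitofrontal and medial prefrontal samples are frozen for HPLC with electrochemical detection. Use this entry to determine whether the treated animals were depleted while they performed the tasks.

Verify these lesions in the behavioral animals at the end of testing. A late assay can mislead when the infusion goes directly into cortex, because raphe cell bodies largely survive and orbitofrontal serotonin can return to sham levels by about three months. This protocol uses the ventricles. That route also damages cell bodies and produces lasting depletion, so a separate early cohort is unnecessary.

1. Size the groups for the behavioral question, then check that they cover the assay. For 80% power at two-sided alpha 0.05, allow about 16 × (SD/difference)² + 1 rats per group. An assumed SD of 30 percentage points and a deficit of 80 points call for four, which most behavioral designs already exceed. Use your own SD and allow for attrition.

2. Collect treated and sham brains in the same sessions after the last task. Dissect on ice and freeze promptly, because uneven handling can alter measured monoamines.

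3. Mix both groups within each HPLC run and include standards, so that detector drift cannot imitate a group difference.

4. Test raw serotonin concentrations against shams for each region. Another region from the same rat is an unsuitable reference because ventricular delivery acts widely. Expect a large loss, around four fifths or more.

5. Measure noradrenaline and dopamine as well. Desipramine is given to protect noradrenergic neurons, but selectivity still needs checking.

6. Apply the inclusion criterion set before the study, blind to behavior. If a treated rat reads near sham, review the sample and surgical record, since faulty delivery is a plausible explanation with this route.

7. Report percent depletion with its confidence interval, the route and the time since surgery. A large, selective terminal deficit supports the ordinary conclusion that the rats were depleted during testing.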